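To find how much of honey's antibacterial power comes from peroxide, microbiologists destroy the peroxide with catalase and see how much activity disappears. Unfortunately, catalase also weakens another antibacterial ingredient, methylglyoxal, by a mechanism that isn't settled. Peroxide then receives credit for some of its neighbour's work. A subtraction is only as selective as the reagent behind it.

Now let's review a platelet experiment.

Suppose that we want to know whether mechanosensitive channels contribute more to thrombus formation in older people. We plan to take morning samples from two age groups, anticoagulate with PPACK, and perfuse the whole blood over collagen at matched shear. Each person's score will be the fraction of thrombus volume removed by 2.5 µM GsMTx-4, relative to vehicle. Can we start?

Look at how that score is defined. It is whatever vanishes when one reagent goes in, so any other contributor that the reagent weakens will swell it. For catalase, read GsMTx-4. For methylglyoxal, read P2X1, the ATP-gated channel, whose calcium response drops by about 40% at our dose. Blocking P2X1 fully costs a thrombus roughly a third of its volume, so this is no trivial neighbour. If its role varies with age, we could announce a difference in force sensing that belongs to ATP signalling.

With honey, you test methylglyoxal separately and make a rough adjustment. Here the pathways can overlap, so don't subtract a fixed correction. We can silence the neighbour instead. Alongside the original pair, give every participant a run with 1 µM NF449, which blocks P2X1 fully, and another with NF449 plus GsMTx-4. Score the fractional loss between those two, with NF449 alone as the denominator, and compare the age groups on that.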